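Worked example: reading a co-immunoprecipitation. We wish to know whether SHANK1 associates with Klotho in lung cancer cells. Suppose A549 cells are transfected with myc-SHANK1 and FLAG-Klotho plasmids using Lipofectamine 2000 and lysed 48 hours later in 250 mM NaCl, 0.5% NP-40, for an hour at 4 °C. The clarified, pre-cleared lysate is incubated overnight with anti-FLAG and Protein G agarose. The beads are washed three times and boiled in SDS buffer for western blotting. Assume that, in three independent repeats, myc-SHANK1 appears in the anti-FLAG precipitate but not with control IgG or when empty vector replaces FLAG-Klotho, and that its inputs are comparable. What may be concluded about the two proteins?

Your band reports myc-SHANK1 that stayed on the beads through three washes. If it were simply sticking to agarose or antibody, or sedimenting as aggregates on its own, you would also see it with control IgG or empty vector. You don't, and comparable inputs exclude an expression difference. SHANK1 is also far too large to confuse with antibody chains. Its recovery therefore depends on FLAG-Klotho.

Overexpression could favour a weak association, and your controls cannot say whether natural amounts would suffice. That limits how far you extend the finding, but doesn't undermine the association you measured. Similarly, SHANK1 is cytosolic, whereas most of full-length Klotho faces the lumen or cell exterior, so they could first meet after lysis. That is plausible enough to matter for claims about intact cells, although Klotho's short cytoplasmic tail or a bridging protein could connect them.

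You can conclude that tagged SHANK1 and Klotho reproducibly associate in lysates of co-transfected A549 cells, either directly or within a larger complex. To extend that to the native proteins, use an endogenous co-immunoprecipitation, and to check whether the complex forms before lysis, compare your result with mixed lysates from separately transfected cells. Direct binding would require purified proteins.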